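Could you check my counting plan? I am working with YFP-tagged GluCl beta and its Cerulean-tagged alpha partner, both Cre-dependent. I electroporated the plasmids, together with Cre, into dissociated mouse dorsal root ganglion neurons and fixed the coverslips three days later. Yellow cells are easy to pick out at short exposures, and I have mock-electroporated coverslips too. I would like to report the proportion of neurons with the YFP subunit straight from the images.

Go ahead and score the images. These constructs can become too faint to count, even with antibodies, in ganglia taken after intrathecal AAV delivery, and that is when in situ hybridisation for the tag's mRNA is needed. Your neurons were transfected for culture and are plainly fluorescent.

Add a neuronal counterstain, photograph random fields at one exposure, and set the cutoff using your mock coverslips. Divide YFP-positive neurons by all neurons examined, giving one value per independent culture. Use filters that keep Cerulean out of the YFP channel.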